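A hasty reader, seeing Staphylococcus aureus CC398 from Chinese pigs typed as "human", might conclude that people had recently infected the herd. But the test's three DNA markers identify just one livestock lineage, and China has another that lacks them. Whenever recognition depends on a narrow signature, a different form can be mistaken for the absence of the whole category.

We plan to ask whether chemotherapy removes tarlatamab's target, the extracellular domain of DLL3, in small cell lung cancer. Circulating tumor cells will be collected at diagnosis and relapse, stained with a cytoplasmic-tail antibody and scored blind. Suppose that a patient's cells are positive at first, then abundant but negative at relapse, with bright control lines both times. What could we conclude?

One signature is being used to follow a target that may change form between samples, and such a change would resemble disappearance. The two cases share this reasoning, although their biology differs.

| Role | Bacterial typing | Tumor staining |
|---|---|---|
| Thing sought | Livestock ancestry | Drug's binding site |
| Signature read | Three DNA markers | Cytoplasmic tail |
| Form overlooked | Regional lineage | DLL3 with an altered tail |
| Tempting story | People infected pigs | Chemotherapy removed the target |

Target loss could thus be overstated. Expression may really have fallen, but altered tail splicing can apparently produce negative cells in a tumor that still responds to tarlatamab. That explanation is unproven, and bright control lines cannot exclude it.

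Conclude only "cytoplasmic epitope not detected at relapse". Stain another aliquot for the extracellular domain, and sequence the tail-encoding RNA from both visits. Extracellular staining with altered splicing would support a retained target. Negative staining for both domains, with little transcript, would support low expression in the sampled cells.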